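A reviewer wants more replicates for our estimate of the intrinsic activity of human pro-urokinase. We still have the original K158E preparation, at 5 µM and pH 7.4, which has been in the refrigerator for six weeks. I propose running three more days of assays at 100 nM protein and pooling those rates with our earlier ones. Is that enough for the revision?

Please start with new protein. Plasmin resistance does not make K158E uncleavable: urokinase itself probably opens the bond after Glu158, and six weeks could yield enough active enzyme to dominate your estimate.

Supplement the new batch with 10 mM benzamidine as soon as dialysis ends. On each of your three days, strip the inhibitor from a single aliquot by size exclusion and read its activity immediately. Because support for this mechanism and for prolonged protection is limited, show the reviewer rates against storage time, including a freshly purified sample.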